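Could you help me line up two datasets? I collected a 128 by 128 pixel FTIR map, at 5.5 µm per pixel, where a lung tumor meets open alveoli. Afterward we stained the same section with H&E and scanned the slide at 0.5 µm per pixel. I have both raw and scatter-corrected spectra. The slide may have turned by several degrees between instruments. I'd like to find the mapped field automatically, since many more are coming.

Use restricted mutual information, which makes it costly to put tissue on empty space. Ordinary mutual information (MI) treats a tumor cluster sitting on glass as agreement, so windows straddling the section's edge can outscore your real field. This happens even when background has its own label. Steps 1 and 4 together are what counter it.

1. Find the background in both images and label it 0. Threshold the integrated absorbance of your raw spectra. Avoid the corrected ones here, because scatter correction effectively normalizes them and makes empty alveoli appear to absorb. In the scan, estimate the glass color, subtract it in optical density space, and mark the near-white pixels.

2. Downsample the scan to 5.5 µm per pixel. Run k-means on each foreground, beginning with eight spectral clusters and ten stain clusters.

3. For each candidate placement, tabulate joint label frequencies and compute MI, keeping label 0 in the table. Record b, the share of pixels that are background in both images, and m, the share that are background in only one.

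4. Choose the placement with the highest RMI = MI + m·log(1−α) + b·log(1 + αm/b). Use base 2 everywhere, and take the last term as zero if b = 0. Begin with α = 0.25, which subtracts at most 0.42m bits. Pairings between tissue clusters carry no penalty.

5. Rotation may make an exhaustive search too slow. If so, register the map against itself, and use the peak width for each parameter to set a coarse grid of shifts and angles. Score that grid, then repeatedly halve the spacing around the best candidates. Leave the images themselves unchanged throughout.

6. Overlay the result and inspect alveolar walls and vessels. Confirm that m is small and that the location holds with different cluster counts and with α from 0.2 to 0.4.

If you cannot identify empty pixels in the spectra, the penalty merely discourages landing on glass, so a field with air spaces like yours would need especially careful inspection. Keep using the same section for both measurements, as the approach is untested for serial sections and nonlinear warping.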